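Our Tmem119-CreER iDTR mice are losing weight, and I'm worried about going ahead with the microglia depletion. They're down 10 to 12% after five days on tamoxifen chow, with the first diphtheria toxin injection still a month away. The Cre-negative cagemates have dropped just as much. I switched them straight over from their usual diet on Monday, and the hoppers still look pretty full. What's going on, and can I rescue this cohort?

They're almost certainly refusing the chow, and you can probably rescue the cohort. Tamoxifen diet is unpalatable, and losing around 10% after an abrupt switch is common. Full hoppers and equal losses in Cre-negative mice both fit.

1. Today, put them back on normal diet, with wet mash on the cage floor, and tell the vet. Weigh daily against your protocol's limit, often 15 to 20%, since you have little margin. Any mouse that is hunched, cold or dehydrated needs seeing straight away.

2. Use the response as your test. Hungry mice should start gaining within 48 hours. If they don't, check the water supply and teeth, and have the vet look for tamoxifen toxicity or illness.

3. Once they're near starting weight, usually within a week, restart induction, since they've probably eaten too little for reliable recombination. If your protocol allows, I'd give tamoxifen at 75 to 100 mg/kg daily for five days by gavage or intraperitoneal injection, so that each gets a known dose. At 20 mg/mL in corn oil, that is about 100 to 125 microlitres for a 25 g mouse. Treat the Cre-negative controls identically, and expect a small, temporary weight dip.

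4. If you have to use chow, moisten it with 5 to 10% sucrose and mix it into normal mash in increasing proportions over a week. Make it fresh daily and weigh the leftovers. Allow two to four weeks at full strength, which will probably delay the toxin.

5. Before committing everyone, give toxin to two or three induced mice and Cre-negative controls, then count Iba1-positive cells a day after the last dose. Tmem119-CreER recombines less efficiently than the Cx3cr1 drivers, so you may need a second tamoxifen course. Take lung at the same harvest, since its interstitial macrophages also express Tmem119 and systemic toxin may remove them at lower doses than microglia need. That's uncertain for your cross, so count them by flow, separately from alveolar macrophages. If they're depleted, look for a lower dose that removes them but spares microglia, and include it as a control.

Aim for about three weeks between the last tamoxifen and the first toxin, with stable weights and a fresh baseline. Slipping a week is worthwhile, because the toxin can cause weight loss too.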